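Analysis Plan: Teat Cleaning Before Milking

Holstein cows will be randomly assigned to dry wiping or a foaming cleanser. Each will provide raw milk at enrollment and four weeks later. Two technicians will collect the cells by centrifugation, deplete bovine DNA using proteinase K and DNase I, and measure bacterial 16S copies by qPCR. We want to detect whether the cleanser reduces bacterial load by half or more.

EDTA will go into every sample before its first centrifugation. Each technician will combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then spin at 13,000 × g for 20 minutes at 4 °C. Pellets should be free of casein clots before depletion begins.

A missed addition will not be made up by briefly treating the pellet, regardless of the calculated chelator supply. Doing so can delay Ct by roughly two cycles, and the resulting three- to fourfold signal deficit exceeds the halving we hope to detect. Such samples will be restarted from reserve milk.

Since the evidence is thin and does not separate timing from dose or contact time, we will check both procedures on replicate portions of one milk before enrollment. Template dilutions will screen for inhibition, and every extraction batch will include a blank. Acceptance will depend on 16S signal above background, because depletion should remove about nine-tenths of total DNA.

The primary analysis will compare week-four log copies per milliliter between groups, adjusting for baseline and technician.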